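Dear student,

A cell biologist naturally assumes that fresh medium is harmless. Yet refeeding Chlamydia-infected cells partly suppresses the histone marks that infection induces, possibly by resupplying the enzymes that erase them with cofactors. A drug delivered that way has less signal left to reduce.

Similarly, implanting a brainstem tube and infusing drug-free solution can nearly abolish narcoleptic mice's sudden arrests of movement, perhaps through stress. A suppressive drug then has little to suppress. Both controls do some of the treatment's work.

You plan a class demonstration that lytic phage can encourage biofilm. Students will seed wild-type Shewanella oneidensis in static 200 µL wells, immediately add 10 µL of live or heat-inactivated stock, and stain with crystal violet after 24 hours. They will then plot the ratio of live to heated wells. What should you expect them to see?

They may see less than you hope. Your heated stock, like the refeeding and the infusion, is an intervention, and it can increase biofilm too. Nobody knows why, and laboratories disagree, so check it in a rehearsal. If it happens, the class could conclude that phage does little.

In those other fields, the vehicle remains a fair comparison because both groups undergo the same procedure. You can't assume that live stock shares the heated stock's effect, so change the denominator. Give a third group 10 µL of plain medium, divide both blank-corrected stock readings by theirs, and have the students plot heated stock as a treatment of its own.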